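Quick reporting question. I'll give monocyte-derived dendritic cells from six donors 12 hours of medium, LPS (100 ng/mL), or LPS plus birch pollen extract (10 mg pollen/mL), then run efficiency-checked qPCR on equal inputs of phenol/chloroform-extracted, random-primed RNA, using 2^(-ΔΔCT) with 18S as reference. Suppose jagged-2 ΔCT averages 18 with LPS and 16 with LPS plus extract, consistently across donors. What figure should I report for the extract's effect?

Your two-cycle difference could in principle come from 18S, but the reference would have to fall fourfold to explain it all. Since 18S is a large, fairly fixed share of total RNA, and you load equal amounts with random priming, that is implausible. Your raw 18S CT values should confirm this by being similar between treatments. Any pollen RNA detected by conserved 18S primers would be minor and would tend to hide an increase.

The other thing that could give a jagged-2 signal without transcript is genomic DNA carried through the extraction. However, a ΔCT of 18 against something as abundant as 18S is reasonable for a modestly expressed message. DNA would have to dominate that signal and be consistently higher in the extract samples across six donors. Similar carryover in both groups would only shrink the difference.

Report a fourfold increase in jagged-2 mRNA with LPS plus extract relative to LPS alone, normalised to 18S: ΔΔCT is 16 − 18 = −2, giving 2² = 4. Calculate the confidence interval from the six paired ΔΔCT values and then convert it to fold change. LPS alone is the right calibrator for the extract's effect.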